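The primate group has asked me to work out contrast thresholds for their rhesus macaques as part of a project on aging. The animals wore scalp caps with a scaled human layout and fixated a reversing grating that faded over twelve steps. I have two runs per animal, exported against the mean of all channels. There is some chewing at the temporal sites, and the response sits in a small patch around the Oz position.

I should try referencing to the mean of Oz, O1, O2, POz and Iz, after fixing any faulty channels. The exported reference spreads chewing into the occipital traces while barely touching the background they share. With the cluster, Oz becomes 0.8 × (Oz − its neighbors' mean), essentially a Laplacian, so including Oz only changes the scale. Losing some response is acceptable if the noise shrinks further.

For every step I'll average the waveforms, take the amplitude at the reversal rate, subtract the mean of nearby bins and divide by their standard deviation. I'll keep each animal's best single channel over the six strongest contrasts. Descending in contrast, my threshold is the final nonsignificant step for which three or more of the previous four exceed z = 2.33.

Support for this comes from adult humans, and a macaque's head differs in size and musculature. I'll therefore run both references and bootstrap animals for intervals on the differences in z and run-to-run agreement. Claims about what they actually see would need behavioral testing.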